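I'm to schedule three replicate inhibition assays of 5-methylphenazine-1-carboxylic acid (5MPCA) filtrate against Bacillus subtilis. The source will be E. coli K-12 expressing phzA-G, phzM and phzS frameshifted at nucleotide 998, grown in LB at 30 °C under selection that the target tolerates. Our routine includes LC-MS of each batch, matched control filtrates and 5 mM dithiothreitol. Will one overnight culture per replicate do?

I'd be collecting an intermediate from a pathway with a broken last step. That can disappoint, because a block doesn't guarantee accumulation. Pseudomonas aeruginosa phzS mutants can leave almost no 5MPCA in overnight medium, for unknown reasons, and replicates would then repeat a misleading result.

That trouble, however, concerns the native host. Mine is E. coli with the late frameshift, the combination that does yield 5MPCA. Results vary between labs, but our usual LC-MS already checks each batch.

So one independent overnight per replicate will do. I'll book three assay days, keep the cultures at 30 °C with antibiotic, and read the LC-MS as always. Dithiothreitol goes in to 5 mM just before use, controls included, to increase the filtrate's activity.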